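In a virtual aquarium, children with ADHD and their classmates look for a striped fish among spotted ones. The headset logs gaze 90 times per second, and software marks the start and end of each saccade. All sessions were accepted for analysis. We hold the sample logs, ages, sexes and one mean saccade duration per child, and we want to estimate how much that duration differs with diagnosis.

Start with a saccade covering about five samples. One invalid sample can split it in two. If a small fraction q of saccades split and both pieces are counted, a true mean D becomes roughly `D / (1 + q)`, or `D - Dq`.

Suppose q is proportional to the percentage of invalid samples, L. Then:

`measured mean ≈ D + bL`, with b negative.

Subtracting the group averages gives:

`measured difference ≈ true difference + b * (difference in mean L)`.

An exclusion cutoff does not cancel the last term. When gaps cluster around saccades, it can matter even with L mostly under 1%. It also remains an error when ADHD restlessness causes the gaps.

Therefore, fit `duration ~ group + age + sex` with and without continuous L, confirm that the groups overlap in L, and report both group estimates and b with confidence intervals.

This mechanism is plausible rather than established, so plot your durations against L. A difference that disappears is inseparable from tracking quality, though possibly real, since L may also follow severity.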